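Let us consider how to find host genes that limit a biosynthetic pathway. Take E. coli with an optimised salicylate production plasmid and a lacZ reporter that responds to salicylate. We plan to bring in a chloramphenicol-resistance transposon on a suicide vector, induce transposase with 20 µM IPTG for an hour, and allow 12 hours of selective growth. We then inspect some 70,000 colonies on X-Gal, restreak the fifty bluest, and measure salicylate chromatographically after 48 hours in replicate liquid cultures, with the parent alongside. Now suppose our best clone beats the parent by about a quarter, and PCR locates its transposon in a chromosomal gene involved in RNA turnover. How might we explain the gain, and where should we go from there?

The most likely explanation is that the insertion reduces an RNA-processing or degrading activity that was holding production back, and our next step is to rebuild the mutation in a clean parent. Slower decay could leave more of the pathway transcripts available for translation. Alternatively, altered RNA turnover could shift host metabolism so that more carbon reaches chorismate, the precursor of salicylate. The gene's identity alone does not choose between these.

We might wonder whether the best of fifty clones is simply the luckiest. If replicate means are uncertain by roughly 3%, picking the top of fifty would typically add about 7%, well short of a quarter. The gain may shrink a little on repetition, but it should remain. Because we measured salicylate chromatographically, it is also independent of any effect on lacZ expression.

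We therefore delete the gene, or transduce the insertion if the gene is essential, in a strain carrying fresh production plasmid. Recovering the gain ties it to that locus, and losing it again when we supply an intact copy ties it to the gene itself. We then measure salicylate per unit biomass, along with pathway transcript half-lives and enzyme levels. Longer-lived transcripts and more enzyme would support direct stabilisation, whereas unchanged levels would direct us towards precursor supply. Once confirmed, the improved strain becomes the parent for another round of screening.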